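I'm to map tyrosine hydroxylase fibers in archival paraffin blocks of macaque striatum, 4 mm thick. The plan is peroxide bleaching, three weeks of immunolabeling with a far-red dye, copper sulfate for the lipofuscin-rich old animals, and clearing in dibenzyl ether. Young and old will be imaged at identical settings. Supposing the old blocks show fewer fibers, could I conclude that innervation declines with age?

Reading this again, I see that one group gets a background treatment while its label is already in place. Something meant to dim unwanted light needn't spare the light I want, and any loss would pass for a difference between groups.

Here that treatment is copper. In thick, cleared human blocks it can suppress staining when given afterward, probably by acting on the bound fluorophores. If macaque behaves alike, faint fibers would drop below threshold only in the old animals, and I'd credit age with the work of my own bath. That is a suspicion, since the species differs and other labs' results are mixed, but it's enough to block the conclusion.

So I'll put copper before any antibody, for both ages. After bleaching and rinsing, blocks get three hours in the dark in 10 mM copper sulfate with 50 mM ammonium acetate, pH 5, then two one-hour PBS washes and one overnight. In human tissue the suppression outlasts weeks of staining and clearing.

First I'll check adjacent pieces from one old animal, with copper before, after or omitted, plus no-primary controls. At fixed settings I'll measure background and background-subtracted signal at surface and center. Pretreatment should dim the pigment and leave the fibers as bright as untreated ones.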